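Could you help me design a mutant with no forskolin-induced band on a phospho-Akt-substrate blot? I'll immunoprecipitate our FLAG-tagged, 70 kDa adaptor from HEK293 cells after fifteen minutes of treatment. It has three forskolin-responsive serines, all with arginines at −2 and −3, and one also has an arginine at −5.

Choosing residues by the advertised motif would mean applying a pass-or-fail description of the ideal case, and such descriptions miss real but irregular cases. In clone tracking, a strict sequence-identity cutoff can erase an abundant clone, possibly because its flanking DNA differs from the reference. Here the motif would exclude two serines, and your supposedly blank mutant would probably still give a band.

Akt-substrate antibodies can detect PKA-type sites without the −5 arginine, so expect to need combined substitutions. Make the three single alanine mutants, the doubles and the triple, and blot them beside wild type, with and without forskolin. Normalise to recovered FLAG protein, choose the combination whose induction falls to background, and confirm that it still functions.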